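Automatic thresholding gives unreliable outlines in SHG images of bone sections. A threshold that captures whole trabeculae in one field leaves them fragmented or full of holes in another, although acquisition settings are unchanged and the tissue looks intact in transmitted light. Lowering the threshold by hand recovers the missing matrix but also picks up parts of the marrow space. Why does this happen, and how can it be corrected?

The threshold fails because SHG brightness depends on collagen orientation as well as amount. Fibrils lying in the section plane and along the laser polarization are bright, while those pointing out of the plane are nearly dark. Intact bone can therefore be as dim as marrow, and methods such as Otsu's also shift their cutoff with each field's contents. In thin undecalcified sections, osteoid seams can outshine mineralized bone and may push that cutoff up, so check whether the failing fields have bright rims.

The most reliable correction is to take the outline from another image. Use registered transmitted light or two-photon autofluorescence, trace or segment the trabeculae there, and apply that mask to the SHG. This also avoids inflating mean intensity by excluding dim matrix.

If you can reimage, use circular polarization or average several linear angles. Holes that move as the polarization rotates confirm an orientation effect, although out-of-plane fibrils will stay dark. Holes that fill on refocusing call for a short z-stack. If marrow cells are visible, block their fluorescence with a narrow bandpass filter at half the excitation wavelength.

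For existing SHG images alone, train a pixel classifier in ilastik or Trainable Weka on both bright and dim fields. Follow with a small morphological closing and size-limited hole filling, so real channels survive. Check against about ten hand-traced fields, then freeze the settings for all groups and measure on the raw images.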